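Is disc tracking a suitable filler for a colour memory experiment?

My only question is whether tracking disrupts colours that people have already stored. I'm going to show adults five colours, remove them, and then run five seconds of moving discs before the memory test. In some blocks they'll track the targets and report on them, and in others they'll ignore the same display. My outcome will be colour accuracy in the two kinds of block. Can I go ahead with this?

Yes. Putting tracking in the retention interval becomes a problem when you want to know whether the two tasks harm each other, since tracking often shows no cost there and is easily misread as independent.

You are asking only what tracking does to colours already in memory, and your sequence suits that question. Run it as planned. Compare colour accuracy between the tracking and ignoring blocks, using ln[p/(1−p)] for each accuracy p, and report the difference as the cost of tracking to stored colours.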